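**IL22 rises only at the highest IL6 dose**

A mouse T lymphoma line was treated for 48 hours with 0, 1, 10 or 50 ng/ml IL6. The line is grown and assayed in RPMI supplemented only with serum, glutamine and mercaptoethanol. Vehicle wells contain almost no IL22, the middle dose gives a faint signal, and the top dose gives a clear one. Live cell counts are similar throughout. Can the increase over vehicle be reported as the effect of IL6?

Yes. Vehicle subtraction can mislead when the medium contains a maintenance cytokine such as IL7, which may magnify the IL6 response without raising the background. Those cultures need washing and testing with and without the supplement. This line receives no such cytokine during growth or assay, so there is nothing to withdraw.

Subtract the mean vehicle value at each dose, confirm the pattern in independent cultures, and report the curve with its variability. The similar counts argue against a growth effect, and a faint response at lower doses is ordinary dose dependence.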